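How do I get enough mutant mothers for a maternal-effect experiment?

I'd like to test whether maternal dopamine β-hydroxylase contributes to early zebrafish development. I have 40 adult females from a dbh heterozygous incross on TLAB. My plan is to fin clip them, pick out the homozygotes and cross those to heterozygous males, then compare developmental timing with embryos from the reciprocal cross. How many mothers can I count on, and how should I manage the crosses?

Expect about ten homozygous females, provided they survive genotyping. Adult homozygotes often die after clipping under the routine 0.16 mg/ml tricaine, while they survive 0.08 mg/ml. The observations are unsystematic and concern one allele on your background, but those are exactly the fish you need.

Try 0.08 mg/ml on the whole group, beginning with fish one, and keep exposure brief and handling gentle. Nobody has established that it's sufficient for siblings, so cut only once each fish is unresponsive. Note depth, exposure time, recovery and deaths ahead of the PCR, then break them down by genotype.

There are also anecdotes of homozygotes dying during or just after mating, so track those deaths by genotype too. Because you must breed homozygotes, keep spares and disturb them little. If they die more than siblings, try carrying the stock through heterozygotes. Whether these steps help is uncertain.

If anesthesia is inadequate or clipping deaths concentrate in homozygotes, pause and review your procedure with the vet. Otherwise, keep the half dose and schedule crosses around the recovered females, holding a few in reserve.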